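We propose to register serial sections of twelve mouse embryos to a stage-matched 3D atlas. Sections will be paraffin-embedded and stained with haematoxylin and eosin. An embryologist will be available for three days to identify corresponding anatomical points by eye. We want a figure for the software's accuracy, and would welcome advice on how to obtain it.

Any comparison with her points will contain the reference's imperfections as well as the software's, and a difference with two origins overstates either alone. Chemists who compare Prussian Blue particles in buffer with particles in water likewise mistake a reversible colour change for extra decomposition.

Here, her misidentifications would be booked as software failure. In mouse hindbrain they can exceed registration error severalfold. Whether embryos are as difficult needs checking, and self-agreement won't settle it, because she may be consistently wrong.

I recommend reserving part of her time for a synthetic series cut from your atlas, with altered contrast and realistic, recorded deformations. Have her locate about 20 landmarks blind, and run the software unchanged. Present annotator, algorithm and combined errors individually, and describe the real embryos' landmark distances as combined error.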